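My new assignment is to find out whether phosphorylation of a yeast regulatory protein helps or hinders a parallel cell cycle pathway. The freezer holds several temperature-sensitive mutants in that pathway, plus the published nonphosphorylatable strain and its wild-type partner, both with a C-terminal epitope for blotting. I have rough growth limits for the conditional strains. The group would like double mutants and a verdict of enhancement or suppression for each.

What I need first is a strain whose only change is the substitutions. The freezer strain has an epitope as well, and that can decide which way an interaction goes. The net1-6cdk allele rescues mitotic exit network mutants without a tag but reportedly makes them sicker with TEV-9Myc. Could the tagged partner cover me? It could not, because a tag that matters only on the mutant protein would leave that control looking perfect. So construction comes before crossing.

1. I will treat the published strain as PCR template, choosing primers that capture the substitutions and exclude the epitope.
2. I will put a counterselectable cassette into the native gene in our wild type, then replace it with that fragment, leaving no scar. If disruption hurts growth, I will do this in a diploid.
3. Recombination may bring in only some sites, so I will sequence the whole gene and check its own stop codon.
4. I will cross to each conditional mutant, germinate at 23°C, and track the unmarked allele by PCR or sequencing. Single-mutant spores must still be temperature-sensitive, or I may have a background suppressor.
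5. I will spot tenfold dilutions of several independent doubles next to their single-mutant siblings. Plates below each growth limit can reveal enhancement, and plates above it can reveal rescue.

Deleting an upstream regulator would be quicker, but it might remove other functions too, so a known enhancer of that kind will serve only as a control. I must also confirm that my allele retains its expected cellular defect, and follow synchronized cells, since colonies do not report timing.

The reversal rests on one allele and partly on unpublished work. If I contradict the literature, I will compare wild type and mutant, with and without the epitope, before blaming it. Even clean suppression would not prove that phosphorylation inhibits the pathway, because substitutions can do other things.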